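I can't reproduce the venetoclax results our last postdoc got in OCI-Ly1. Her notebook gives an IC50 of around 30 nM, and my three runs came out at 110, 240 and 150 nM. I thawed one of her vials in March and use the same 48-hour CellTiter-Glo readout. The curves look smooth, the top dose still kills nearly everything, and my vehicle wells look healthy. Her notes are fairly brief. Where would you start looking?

I'd start with the venetoclax stock, since a smooth curve shifted rightwards suggests less drug is reaching the cells. Run fresh powder against your current stock, diluting in DMSO and adding to medium last, because it precipitates and sticks to plastic.

Next come serum and density. Venetoclax is heavily protein bound, so 20% rather than 10% FBS, or a different lot, can raise the IC50. On the same plate, compare both percentages at 5,000 and 20,000 log-phase cells per well. Her plate reader files or the ordering records may fill gaps in her notes.

If neither explains it, compare a fresh thaw with your March culture, test for mycoplasma and check the STR profile. Refit her raw data your way too, as her 30 nM may rest on one run.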